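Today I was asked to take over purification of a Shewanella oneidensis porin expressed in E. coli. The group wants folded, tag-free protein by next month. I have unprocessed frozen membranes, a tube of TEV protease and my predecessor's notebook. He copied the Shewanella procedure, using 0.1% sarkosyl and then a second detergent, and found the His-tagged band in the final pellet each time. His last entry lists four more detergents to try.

The standard move is to continue down his list, but every test would start from a pellet already exposed to sarkosyl. That exposure might be the whole problem. It can stop an E. coli-expressed porin dissolving in a detergent that works on untreated membranes. I cannot rely on the procedure's record in Shewanella, or call the protein misfolded yet.

What I need is a comparison in which only the pretreatment differs. I'll thaw some membranes, give half the sarkosyl wash, and try 5% Elugent and 1% SB3-14 separately on both halves overnight at 4 °C. Then I'll spin for an hour at 100,000 × g and blot equal shares of the wash, extracts and pellets. Support for this idea is limited, so I want that blot before committing everything.

The tag must come off, too. SB3-14 can kill TEV activity, so each detergent gets a cleavage test.

If direct extraction wins, I'll rely on nickel and gel filtration to clear inner membrane proteins, then check folding by oligomeric state and boiled versus unheated mobility.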